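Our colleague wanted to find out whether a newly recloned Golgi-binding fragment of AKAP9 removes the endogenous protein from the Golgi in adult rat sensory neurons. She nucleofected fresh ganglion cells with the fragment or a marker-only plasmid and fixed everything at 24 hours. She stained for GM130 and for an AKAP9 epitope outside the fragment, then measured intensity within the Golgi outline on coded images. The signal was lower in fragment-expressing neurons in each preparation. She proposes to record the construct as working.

Her conclusion is sound, and the experiment can stand as performed. The concern with this reagent arises when neurons must stay healthy through several days of regrowth imaging. Prolonged expression reduces viability, so cells that are dying get counted as unable to start an axon, while those left may be weak expressers. For that purpose one uses a fluorescently marked CRISPR knockout, delivered before plating and checked by staining at 48 hours.

Here, all the cells were fixed at 24 hours. That is within the period in which the fragment is useful, and her measurement does not rely on their later survival. Knockout would not answer her question about displacement in any case, and it cannot be assumed to have lowered the protein so early.

Her antibody distinguishes endogenous AKAP9 from the fragment, and she included an appropriate control and measured blind. She should summarise Golgi intensity per animal and record the construct as displacing AKAP9 at 24 hours. It is ready for the laboratory's short assays.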